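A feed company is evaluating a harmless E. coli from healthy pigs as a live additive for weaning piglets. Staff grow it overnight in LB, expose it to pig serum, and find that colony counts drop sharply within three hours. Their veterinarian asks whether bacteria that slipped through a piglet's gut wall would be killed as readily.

Test cells grown in M9 glucose alongside those grown in LB before answering.

**Why add this medium?** Prior growth can reverse the outcome, so bacteria killed after LB may multiply in serum after M9.

**Which result counts?** Divide final by initial colony counts for each medium, and use the higher ratio. A value above one means replication.

**How should it be confirmed?** Where possible, assay uncultured fecal bacteria from animals carrying only this strain. Limited mouse evidence suggests that they resemble M9 cultures, but this needs checking in pigs.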